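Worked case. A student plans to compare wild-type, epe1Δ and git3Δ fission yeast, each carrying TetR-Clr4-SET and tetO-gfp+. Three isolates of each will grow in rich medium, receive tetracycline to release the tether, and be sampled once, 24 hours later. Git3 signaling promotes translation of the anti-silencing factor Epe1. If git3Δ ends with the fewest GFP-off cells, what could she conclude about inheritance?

Solution. The mutation is present while the silent state is being built, as well as while it is being passed on. Any such perturbation can change how much there is to inherit, and a single late measurement mixes that change with the rate of loss.

Here, cells that were never properly silenced would be counted as having forgotten, and Git3 would be credited with a role in memory that had not been shown.

The pathway would not predict this, but git3Δ, unlike epe1Δ, is already poorly silenced at this reporter before tetracycline. Low glucose also weakens it, although both increase spreading at a native boundary. The cause is unknown and the evidence limited.

She should therefore first measure untreated cultures, fixing the off gate at the 99th percentile of GFP-negative cells and comparing whole distributions with silenced wild-type and unsilenced controls. Only matching baselines justify dividing the final off fraction by the initial one, since division cannot equalize different chromatin. If git3Δ starts shifted, she should report an initial silencing defect and leave inheritance unresolved.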